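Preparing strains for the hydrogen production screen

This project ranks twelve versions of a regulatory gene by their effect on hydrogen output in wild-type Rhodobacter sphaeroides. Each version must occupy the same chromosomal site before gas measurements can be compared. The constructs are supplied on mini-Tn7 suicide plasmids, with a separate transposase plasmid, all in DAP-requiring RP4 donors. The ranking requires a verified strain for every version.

Tn7 integrants are so rare in this host that ordinary triparental mating can yield none, leaving gaps in the ranking.

1. Establish a pBBR1 plasmid constitutively expressing tnsABCD in the recipient, because transposase made beforehand substantially improves recovery.
2. Mate in each transposon with a DAP-requiring pEVS104 helper strain, because it improves recovery even with RP4 donors.
3. Select without DAP to eliminate donors and helper.
4. Grow without selection and patch for plasmid loss, so that plasmid burden cannot distort hydrogen output.
5. Confirm junctions by PCR, because resistance alone does not establish location.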